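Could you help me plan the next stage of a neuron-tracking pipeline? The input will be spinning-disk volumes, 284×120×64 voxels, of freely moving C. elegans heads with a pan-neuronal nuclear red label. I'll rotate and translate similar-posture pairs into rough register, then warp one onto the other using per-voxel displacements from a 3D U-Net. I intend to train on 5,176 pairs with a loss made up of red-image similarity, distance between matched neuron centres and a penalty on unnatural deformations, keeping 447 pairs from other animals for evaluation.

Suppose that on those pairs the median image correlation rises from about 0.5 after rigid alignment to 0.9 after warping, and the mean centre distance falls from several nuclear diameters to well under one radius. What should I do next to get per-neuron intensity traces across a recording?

Use the warps to link neuron identities across time, then measure intensities in the original volumes.

1. Segment the nuclei in every raw red volume.
2. Register each volume to several others of similar posture, including some distant in time.
3. Warp the nuclear masks and score candidate matches by overlap and centre distance.
4. Cluster the matches into identities, allowing at most one nucleus per volume in each.
5. Extract each nucleus's background-subtracted mean intensity, leaving gaps where matching is ambiguous. If you also record an activity channel, align it to red and take the ratio.

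High correlation alone could come from a warp that scatters one nucleus among similar neighbours. However, that requires sharp local distortions, which your penalty discourages, and it would generally pull matched centres apart. Your centres land well within one radius in animals the network never saw, so the alignment is good enough to link cells. Using several partners per volume lets consistent matches outvote occasional errors, and measuring unwarped pixels keeps interpolation out of the traces.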